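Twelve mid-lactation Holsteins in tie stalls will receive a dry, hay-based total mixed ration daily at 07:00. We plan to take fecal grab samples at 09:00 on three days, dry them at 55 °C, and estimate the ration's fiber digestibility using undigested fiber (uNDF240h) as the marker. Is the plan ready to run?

Notice that one recurring moment is being asked to represent a whole day. If a quantity rises and falls daily, every visit catches the same phase, so replication makes the estimate more precise while leaving it displaced.

Fecal uNDF240h has such a cycle, probably because meals and rumination move digesta unevenly. All 36 samples would come from two hours after feeding, when feces are poor in marker. Calculated fiber digestibility would probably be one to three points low, and the ration would be undervalued.

The schedule therefore needs changing. Under this feeding routine, marker and calculated digestibility tend to be lowest 0–4 hours after delivery and near their peak at 12 hours, although the evidence is limited. Move collection to 15:00, eight hours after feeding, on all three days. If two daily visits are possible, sample instead at 19:00 and at the next 07:00 delivery, and average the pair.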